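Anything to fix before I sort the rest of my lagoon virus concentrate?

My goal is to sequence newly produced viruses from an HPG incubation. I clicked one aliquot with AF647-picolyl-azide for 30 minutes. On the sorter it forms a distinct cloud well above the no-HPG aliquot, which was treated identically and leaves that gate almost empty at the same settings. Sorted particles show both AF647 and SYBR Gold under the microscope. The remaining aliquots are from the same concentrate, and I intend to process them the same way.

Nothing you describe calls for a change. Short reactions cause trouble when labeled virions, which are near the limit of what a cytometer can see, overlap the background so that no useful gate can be drawn. That risk is why an untested sample is best started on a six-hour, argon-purged reaction with dye at just 0.1 µM.

Your population already stands apart from a properly matched control, and the microscope confirms that you are collecting particles with both DNA and label. That is exactly the condition for choosing the short reaction. Since the other aliquots are the same material, stay with 30 minutes.

Wash away the reagents, counterstain, keep the tubes at 4 °C and finish sorting within 12 hours. Include a no-HPG aliquot in each session to position the gate. Freeze the collected particles in liquid nitrogen, treat them with alkali and proceed to multiple displacement amplification.

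If you later move to a different kind of water, check the separation again before committing your samples.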